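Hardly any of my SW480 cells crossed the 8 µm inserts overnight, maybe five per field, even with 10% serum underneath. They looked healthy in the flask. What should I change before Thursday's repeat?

My best bet is that they need more time and something to grip. SW480 cells migrate slowly and often barely cross bare membranes overnight. For Thursday, coat the underside with collagen I or fibronectin at 10 µg/mL for an hour or two at 37°C, and run the assay for 48 hours. If you added Matrigel, leave it off until migration works.

The next suspects are too few cells and a weak gradient. Starve a 70 to 80% confluent flask on Wednesday night in 0.5% serum. For 24-well inserts, seed 100,000 to 200,000 cells in 200 µL of serum-free medium with 0.1% BSA, over 600 to 750 µL of medium with 10 to 20% serum. Wash the cells after neutralizing the trypsin, since serum carried into the top chamber flattens the gradient.

Handling could also contribute. Keep trypsinization brief or use Accutase to preserve adhesion receptors, break up clumps, and lower each insert at an angle so that no bubble sits underneath.

To tell these apart, stain one insert without swabbing it. Plenty of attached cells on top with few below points to time or gradient, while a sparse top means low seeding or poor attachment. Round blank patches underneath suggest bubbles. Check the well floor too, because cells there have crossed and fallen off, which coating should reduce.

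If you can spare eight inserts, compare coated and uncoated membranes at 24 and 48 hours in duplicate, remembering that the later point falls on Saturday. Add a coated insert with no serum underneath for background and, if available, one with HT1080 or MDA-MB-231 cells. Those should cross overnight, so their failure would implicate the setup or serum.

If counts remain low, try 72 hours with both chambers refreshed daily, and add fibroblast-conditioned medium or 20 to 50 ng/mL HGF below. At that point I would also test for mycoplasma and thaw an earlier passage.

If you go on to compare lines that differ in cell-cell adhesion, add a shorter run at about 20,000 cells and count the whole membrane, since crowded, sticky cells can hold each other on top and look less motile.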